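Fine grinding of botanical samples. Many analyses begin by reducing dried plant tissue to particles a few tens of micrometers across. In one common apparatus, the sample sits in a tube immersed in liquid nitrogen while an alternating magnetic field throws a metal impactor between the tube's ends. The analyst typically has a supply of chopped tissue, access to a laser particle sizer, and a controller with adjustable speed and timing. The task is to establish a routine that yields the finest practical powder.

It is tempting to assume that more blows must make smaller particles, and therefore to choose full speed and vary only the time. Yet a plot of diameter against rate can be U-shaped. Powder made at full speed may be about twice as coarse as powder made at the bottom of the curve, and further milling may leave it unchanged or worse. Incomplete impactor strokes and clumping of fines are plausible but unverified explanations. The practical consequence is that rate must be settled before duration.

Begin with a reference program of 10 per second, using 5 minutes of precooling and four 3-minute cycles with 1 minute of cooling between them. Use the sample mass intended for routine work.

Next, repeat the program on fresh tissue at 8, 12 and 15 per second. This is the decisive stage. The minimum can be narrow enough that an error of two units enlarges particles by about half, so widely spaced settings may miss it.

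Rank the powders by their surface-weighted mean, D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the fraction of total volume in the size class of diameter dᵢ. Examine D90 as well, the diameter below which 90% of the volume lies, to detect a coarse tail.

At the best rate, compare four cycles lasting 1, 2, 3, 4 or 5 minutes each, and adopt the shortest on the plateau. Verify that rate and its neighbors using independently ground loads. When trials are impossible, four 4-minute cycles at 10 per second are a provisional choice.

If chemical alteration is acceptable, roasting root at 180 °C for 15 minutes beforehand may roughly halve the size again. A few minutes more can scorch it and forfeit some benefit. Roasting changes color, solubility and composition, making it unsuitable for studying native properties.

The evidence behind these settings is narrow. Compare rates anew for each material, load or vial, and do not apply the settings to ball or rotor mills.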